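A veterinary microbiologist might assume that a well-grown Campylobacter fetus culture whose test strip is still white at three days makes no hydrogen sulfide. Some isolates simply make it slowly and blacken the strip by day five. The standard reading assigns them to the wrong biovar.

Brain slices from aged rats can be misjudged too. Their synapses weaken poorly under slow stimulation a few hours after cutting, but approach adult performance later, possibly as resting calcium shifts. In both assays, the hour chosen for scoring turns "not yet" into "cannot".

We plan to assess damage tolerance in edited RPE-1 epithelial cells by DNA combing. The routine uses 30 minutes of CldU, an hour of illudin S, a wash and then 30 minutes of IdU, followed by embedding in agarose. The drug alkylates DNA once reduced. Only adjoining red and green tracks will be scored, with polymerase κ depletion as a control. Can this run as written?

The routine allows one early look at an effect that depends on cellular processing, and such a look cannot distinguish slow onset from no effect. An unshortened IdU track is the equivalent of the white strip. In fibroblasts, slowing develops for hours after illudin S is removed, probably because activation delays the lesions. RPE-1 cells may share that lag, so a defective clone could pass as normal. A strip can be reread, but harvested DNA cannot, so each interval needs its own dish. Revise the routine to put timing ahead of adjoining tracks.

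1. Keep the 25 µM CldU pulse before treatment.
2. After washout, leave about three hours without drug or label, then give 250 µM IdU.
3. Drop the adjoining-track rule and divide median IdU length by median CldU length.
4. Before testing clones, pilot gaps of zero, one and three hours, each with vehicle controls. Adopt the shortest that clearly separates depleted from normal cells.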